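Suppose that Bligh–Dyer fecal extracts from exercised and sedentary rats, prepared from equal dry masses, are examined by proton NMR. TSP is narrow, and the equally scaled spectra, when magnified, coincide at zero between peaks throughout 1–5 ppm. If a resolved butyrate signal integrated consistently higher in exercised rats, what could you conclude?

Differences in stool moisture might be suspected, but equal dry masses take care of that. A subtler issue is that an integral collects everything in its range, so foreign signal can imitate the target. In microscopy, the drug dynasore glows in the same channel as a green protein tag and mimics protein interaction.

Bligh–Dyer extracts can similarly retain broad, variable background that inflates integrals beneath sharp lines, calling for ultrafiltration or tuned local-minimum subtraction. To do so, however, it must lift the spectrum between peaks as well as under them. Here those gaps lie at zero in every sample, so there is no extra area to remove. Integrate against TSP as usual, and conclude that the exercised rats' extracts contain more butyrate.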